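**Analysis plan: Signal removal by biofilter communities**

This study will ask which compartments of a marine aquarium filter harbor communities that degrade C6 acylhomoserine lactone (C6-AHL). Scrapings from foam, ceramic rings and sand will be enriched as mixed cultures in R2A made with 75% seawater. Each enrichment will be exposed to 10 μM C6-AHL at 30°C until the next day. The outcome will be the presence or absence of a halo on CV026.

**Sample handling.** Signal will not be added to the enrichment broth. Uninoculated seawater R2A can leave CV026 with no response to C6-AHL after a day, which could make all three compartments appear uniformly active. We will instead centrifuge 24-hour enrichments, withdraw the broth, and resuspend the biomass in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL. Supernatants will be plated after overnight shaking at 30°C.

**Scope.** This procedure has identified true degraders among isolates, without a paired assessment against incubation in broth. Because we are extending it to communities, positive enrichments will be confirmed through their member strains. A retained halo will not be taken to exclude activity, as enzymes already released are removed with the broth.

**Acceptance and scoring.** Every batch will include PBS with AHL and no biomass, processed identically. A faint or missing control halo will void the batch, which will be repeated once the stock, buffer and biosensor have been checked. For batches with a strong control halo, we will report the proportion of enrichments from each compartment that eliminate the halo.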